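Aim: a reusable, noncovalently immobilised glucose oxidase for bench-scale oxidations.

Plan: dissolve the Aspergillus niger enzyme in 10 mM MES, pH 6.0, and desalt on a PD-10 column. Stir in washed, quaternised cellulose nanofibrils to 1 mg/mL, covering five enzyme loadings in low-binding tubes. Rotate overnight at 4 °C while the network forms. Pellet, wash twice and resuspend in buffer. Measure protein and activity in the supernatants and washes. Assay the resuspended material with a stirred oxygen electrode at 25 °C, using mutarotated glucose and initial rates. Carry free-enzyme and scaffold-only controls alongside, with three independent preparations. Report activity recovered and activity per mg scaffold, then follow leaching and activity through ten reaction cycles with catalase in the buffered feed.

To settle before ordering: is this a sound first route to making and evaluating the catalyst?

Charge is what holds this catalyst together, so I start there. Glucose oxidase has an isoelectric point of roughly 4.2 and should bind quaternary ammonium groups in dilute MES at pH 6. Desalting removes competing ions without stripping its tightly bound flavin, and washing the fibrils removes soluble residues that might denature it. Cellulase contamination of a fungal enzyme could attack the support, but cold loading and chemical substitution of the cellulose make that a lesser worry.

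During use, buffer anions and accumulating gluconate could displace enzyme. That would be a real limitation, but the leaching measurements are designed to find it. Likewise, slow oxygen diffusion through the network may lower recovered activity, which the five loadings should help reveal. Mutarotated glucose avoids a drifting substrate concentration.

Catalase is less innocent than it looks. It protects against peroxide, but the common bovine enzyme is also negatively charged at this pH, so it can accumulate on the fibrils and survive rinsing. Glucose oxidase consumes one oxygen molecule per glucose, while catalase returns half of one. Fresh material assayed without catalase could therefore show up to twice the oxygen uptake of recycled material containing exactly as much active oxidase. That would resemble early deactivation, and neither free enzyme nor bare scaffold would necessarily expose it. Catalase would also contribute protein to the spent feed, obscuring how much oxidase had escaped, although the initial binding balance would remain valid.

I am fairly confident that this is a sound first route, and I would order the materials. The main remaining risk is misreading the reuse results, for which I would take two precautions. I would include excess catalase in every electrode assay, including the starting material and free enzyme, so that all rates share the same oxygen stoichiometry. I would also measure leaching during cycling by glucose oxidase activity in the cleared feed, since total protein will no longer identify the enzyme being lost.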